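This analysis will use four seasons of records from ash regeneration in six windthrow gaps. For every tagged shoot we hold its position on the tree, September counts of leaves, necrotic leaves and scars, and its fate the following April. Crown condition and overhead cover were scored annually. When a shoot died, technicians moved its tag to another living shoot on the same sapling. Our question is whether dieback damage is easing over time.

We will first separate shoots with over 20 leaves from the rest and tabulate their share by year and crown class. As crowns die, tags are likely to migrate onto vigorous collar sprouts. Such shoots can largely escape necrosis and winter death even on very susceptible saplings, so a pooled trend could suggest recovery while the trees deteriorate.

At sprout share f, overall mortality is (1 − f) × ordinary mortality + f × sprout mortality. A rising f alone could thus produce a decline.

Because the distinction has only modest observational support, we will inspect both outcomes by leaf count and origin within each gap and year, adjusting the threshold if necessary. Deaths from girdling below the annual growth will count as missing.

Trends will come from ordinary shoots, using binomial logit models with year, crown status and cover as predictors, and tree and gap-by-year random effects. The mortality model will add necrosis probability and defoliation. Vigorous shoots will be reported separately and pooled only as a sensitivity check. Future replacement tags will go on ordinary branches.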